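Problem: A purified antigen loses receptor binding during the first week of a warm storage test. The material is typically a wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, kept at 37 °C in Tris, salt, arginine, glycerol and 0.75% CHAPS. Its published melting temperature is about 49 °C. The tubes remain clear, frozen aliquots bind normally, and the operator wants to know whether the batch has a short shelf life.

Measure the melting temperature (Tm) in the exact storage buffer first. The 49 °C value applies without detergent. In 0.75% CHAPS this construct melts near 37 °C, so about half is unfolded as soon as it warms up. Early losses then say little about shelf life, and clear tubes do not establish folding.

Record tryptophan fluorescence from 20 to 95 °C, with and without CHAPS. Plot the barycentric mean wavelength and take the steepest point of the first transition as Tm. Restart with fresh material 10–12 °C below Tm, and below the point where the curve leaves its baseline. If you cannot scan first, use about 25 °C.

Compare binding on days 0, 1, 3 and 7 with a −70 °C reference. Another early fall suggests the hold is still too warm, although steady binding can conceal refolding on cooling.

CHAPS is the likely but unproven cause, since pH and salt may also contribute. Detergents raise some proteins' Tm and lower others', so repeat the paired scan whenever the protein or detergent changes.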